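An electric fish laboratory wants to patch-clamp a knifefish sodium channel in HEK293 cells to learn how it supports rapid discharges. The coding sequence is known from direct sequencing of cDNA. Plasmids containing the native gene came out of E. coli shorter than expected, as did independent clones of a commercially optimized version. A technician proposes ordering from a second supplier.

**1. Will another supplier's optimization solve this?**

It may not. Standard optimization aims for expression and can preserve features that make a gene rearrange in bacteria.

**2. What should they order?**

They should order the same protein encoded by maximally different DNA. They choose each synonymous codon to differ most from the native one, break ties away from the failed version, and disable supplier optimization.

**3. Is success assured?**

No, because the evidence comes from only two frog genes. They should regrow the plasmid and sequence it completely before recording.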